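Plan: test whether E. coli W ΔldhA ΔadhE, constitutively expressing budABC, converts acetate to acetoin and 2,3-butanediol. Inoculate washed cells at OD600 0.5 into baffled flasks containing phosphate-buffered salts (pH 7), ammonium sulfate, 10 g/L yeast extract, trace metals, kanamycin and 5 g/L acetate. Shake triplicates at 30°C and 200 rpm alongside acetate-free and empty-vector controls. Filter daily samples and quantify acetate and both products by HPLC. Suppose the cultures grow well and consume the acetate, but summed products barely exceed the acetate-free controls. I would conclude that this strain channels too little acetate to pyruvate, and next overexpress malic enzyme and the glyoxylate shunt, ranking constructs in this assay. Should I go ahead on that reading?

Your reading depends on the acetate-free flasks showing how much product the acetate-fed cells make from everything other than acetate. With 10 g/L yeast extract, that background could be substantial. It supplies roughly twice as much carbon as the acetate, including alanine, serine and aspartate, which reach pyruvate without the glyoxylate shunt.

The control gives a rough estimate of that background, but what reason do such well-fed cells have to make pyruvate from acetate at all? They need the glyoxylate shunt when they must build larger molecules from two-carbon units. With abundant amino acids, that need largely disappears, and acetate can be burned for energy or put into lipids. A perfectly capable strain could therefore grow well, consume the acetate and make hardly any extra product. Measuring more precisely, even with labelled acetate, would not separate that strain from an incapable one. Your ranking is also at risk, since malic enzyme could win simply by drawing more pyruvate from the extract.

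I would hold off on the constructs and retest the present strain in well-buffered defined medium without yeast extract. Growth on 5 g/L acetate alone may be poor, so include vitamins and one small, known supplement, for example about 0.9 g/L aspartate. Keep matched acetate-free flasks, because the supplement can also yield product, and divide the difference in summed products by the acetate consumed. If that net yield is still negligible, the engineering becomes reasonable, with constructs ranked in the defined medium.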